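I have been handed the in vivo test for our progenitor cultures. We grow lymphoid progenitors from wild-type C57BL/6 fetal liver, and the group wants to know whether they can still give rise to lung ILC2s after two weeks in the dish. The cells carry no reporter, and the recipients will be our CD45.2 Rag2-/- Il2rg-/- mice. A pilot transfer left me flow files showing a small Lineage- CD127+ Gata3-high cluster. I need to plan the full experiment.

My first question is what that cluster would look like had we injected nothing. These recipients can have immature Lineage- CD127+ cells in their lungs, some high for Gata3. Our cultures are also CD45.2, and I expect a low yield, so host cells could explain the entire pilot. The useful difference is that they lack ST2 and CD25. Some labs never see them, and the descriptions give no general frequency, so I have to look in our mice.

1. I will ask whether we can start cultures from CD45.1 or reporter embryos. That would settle origin, although I would still need to show maturity.

2. Whatever the answer, I need uninjected hosts, plus recipients of two million fresh wild-type marrow cells as a positive control. Every group gets two 200 cGy doses four hours apart, with transfers the next day and staining together at six weeks. I cannot count on radiation to erase the background.

3. The decisive change is adding ST2 and CD25. I will gate Lineage- CD127+ Gata3-high RORγt- cells and accept only those positive for both. Uninjected lungs must be nearly blank there, and marrow recipients clearly positive. I will record absolute numbers alongside frequencies.

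4. I will look for donor B or T cells as separate evidence of engraftment. If our cultures no longer make those, I will need a label to interpret a negative result.

5. Double-positive cells well above background will count as ILC2 potential. Gata3-high cells without the markers might belong to the host, or be stalled or altered donor cells. I will call them inconclusive until I can trace them genetically or by label.

6. If we later compete the cultures against CD45.1 cells, I will include a matched mixture of uncultured wild-type CD45.1 and CD45.2 cells, since either side can engraft better. I will compare the groups' CD45.2/CD45.1 ratios for counts and marker intensities within each mouse's mature gate.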